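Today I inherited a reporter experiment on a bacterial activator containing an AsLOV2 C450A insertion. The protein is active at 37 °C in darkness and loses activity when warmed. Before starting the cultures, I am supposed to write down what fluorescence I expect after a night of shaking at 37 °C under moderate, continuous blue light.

I could write "unchanged" because the adduct-forming cysteine is gone, but I can rely on that only for brief handling. Hours of light can still switch this mutant off. I need irradiance multiplied by time: 6 W/m² over 16 hours gives about 350 kJ/m², which is sufficient even with shaking. For a similar exposure, I will predict low fluorescence, perhaps tenfold down or more by analogy with heating. The threshold is unknown, so I will check lit against dark cultures at the same measured temperature, correcting for density.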